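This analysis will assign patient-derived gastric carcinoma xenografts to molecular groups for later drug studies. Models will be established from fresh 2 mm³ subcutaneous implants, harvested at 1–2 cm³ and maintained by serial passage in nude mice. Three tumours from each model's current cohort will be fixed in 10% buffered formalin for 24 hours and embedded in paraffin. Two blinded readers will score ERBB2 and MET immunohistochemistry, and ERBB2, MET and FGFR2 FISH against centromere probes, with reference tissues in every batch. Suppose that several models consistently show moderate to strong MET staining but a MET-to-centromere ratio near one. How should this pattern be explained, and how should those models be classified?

Your two assays measure different things. Immunohistochemistry reports MET protein, while the FISH ratio reports MET copies relative to the chromosome 7 centromere. Gastric carcinomas commonly express abundant MET without amplifying the gene, through increased transcription or reduced receptor turnover, so the results need not agree.

You might wonder whether serial passage has selected away an amplified clone. Drift can occur, but it would not create a false mismatch here, because staining and FISH come from the same current tumours. Protein from a lost clone would not persist through weeks of growth. Passage could make a model differ from its patient, but your drug studies will use the model as it now stands, and consistency across three tumours argues against a stray subclone.

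A ratio near one can also conceal gain of the whole chromosome, since MET and centromere signals then rise together. That is plausible and could contribute to the staining, but it is not focal amplification. Your existing counts will show it as raised absolute numbers of both signals per nucleus. A technical failure large enough to hide true amplification in several models is unlikely with controlled fixation and reference tissues in every batch.

I would explain the pattern as MET protein overexpression without gene amplification, and classify these models as MET-overexpressing, non-amplified, separately from any MET-amplified group. Record the staining score, mean MET copy number and any polysomy alongside their ERBB2 and FGFR2 status. The staining alone does not establish that MET is activated or that the tumours depend on it, so do not assume they will respond to MET kinase inhibitors as amplified models often do. They make a useful separate group for testing that question.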